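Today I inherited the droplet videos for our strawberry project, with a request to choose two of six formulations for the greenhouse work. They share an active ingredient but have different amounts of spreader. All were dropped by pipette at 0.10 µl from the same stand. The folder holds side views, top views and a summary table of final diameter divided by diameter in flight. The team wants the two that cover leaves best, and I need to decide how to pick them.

A filmed droplet's outline includes any air trapped during pipetting, and mixtures rich in spreader seem to trap it more often. Dividing by that swollen diameter could make me discard the very formulations that wet most.

So I'll trace settled footprints in the top views at one fixed time and shortlist the two largest mean areas, as the liquid volumes are equal. Should I need a reference diameter, I'll take (6V/π)^(1/3), or 0.576 mm. The evidence on bubbles is slight, so I'll search the side views myself. Sprayed performance will still need testing in the greenhouse.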